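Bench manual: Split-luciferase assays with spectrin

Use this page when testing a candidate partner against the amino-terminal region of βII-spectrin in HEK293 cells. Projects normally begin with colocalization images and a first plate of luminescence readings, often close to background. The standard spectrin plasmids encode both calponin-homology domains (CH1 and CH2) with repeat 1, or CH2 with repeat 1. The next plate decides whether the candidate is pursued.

1. Build a fusion running from just after the first CH2 helix through repeat 1. That helix can suppress binding even without CH1, and both standard plasmids contain it.
2. Build its twin with the helix restored, to isolate the effect and accommodate partners that need intact CH2.
3. Compare luminescence at similar expression levels. Deleting the helix may turn a marginal signal into a strong one, although few partners have been examined.
4. Test partner point mutants and an equivalently shortened paralogue, because cutting into a fold can make it sticky.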